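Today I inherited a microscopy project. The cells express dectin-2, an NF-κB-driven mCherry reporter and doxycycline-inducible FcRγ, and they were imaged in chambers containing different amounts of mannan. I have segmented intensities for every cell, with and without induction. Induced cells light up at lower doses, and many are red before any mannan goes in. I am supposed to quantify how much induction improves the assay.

Such images likely arise because extra adaptor lets dectin-2 report glycans already in the culture. Only one engineered line supports that reading, so I'll check it. I'll keep induced cells in 25 mM mannose, 25 mM galactose or plain medium for about 48 hours while old mCherry clears, then image after a 16-hour mock stimulation. Fading only in mannose, with an unrelated pathway unharmed, would support self-recognition. Induction could also raise brightness and lower EC50 while blurring doses, so I'll judge improvement by dose–intensity mutual information, maximized over dose probabilities and corrected for sample size.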